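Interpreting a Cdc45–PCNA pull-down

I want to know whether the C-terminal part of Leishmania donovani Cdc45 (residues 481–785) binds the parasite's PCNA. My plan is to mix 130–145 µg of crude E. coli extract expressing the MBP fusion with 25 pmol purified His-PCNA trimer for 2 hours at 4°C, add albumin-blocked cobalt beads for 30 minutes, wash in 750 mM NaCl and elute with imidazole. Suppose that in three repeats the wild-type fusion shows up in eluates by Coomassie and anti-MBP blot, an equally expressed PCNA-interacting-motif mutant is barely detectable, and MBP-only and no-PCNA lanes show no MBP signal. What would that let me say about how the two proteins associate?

Let's follow the Cdc45 fragment through the tube. It spends two cold hours among bacterial proteins and nucleic acids, meeting PCNA rings, then half an hour with the beads. It could aggregate or stick to the resin, but then we would recover it without PCNA, and we don't. MBP alone stays behind too, so retention needs both PCNA and the Cdc45 sequence.

Could something in the extract hold the two together? DNA is the obvious candidate, but our complex next sits in 750 mM NaCl, which strips most nonspecific electrostatic contacts, whereas a motif seated in PCNA's hydrophobic pocket can persist. A bacterial protein bridge would have to recognise both parasite proteins, depend on that motif, survive the salt and be plentiful. We have only about 2 µg of PCNA, so a Coomassie-visible fusion band implies appreciable occupancy, which a trace contaminant could not supply. Bridging is possible but unlikely.

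Now we follow the mutant. It is equally abundant and takes the same journey, yet is almost entirely lost. It might be misfolded, since equal expression doesn't prove equal folding. But that explanation needs the substitutions to disrupt a separate binding surface, when they lie in the very motif expected to contact PCNA. Loss of that contact is much the simpler reading.

We can therefore say that residues 481–785 of Cdc45 associate specifically with Leishmania PCNA in vitro, in a complex that withstands high-salt washing and depends strongly on the PCNA-interacting motif. No other parasite protein is required, and the binding is most likely direct. Repeating it with purified fusion would formally establish directness, while binding by full-length Cdc45 inside the parasite is a separate question.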